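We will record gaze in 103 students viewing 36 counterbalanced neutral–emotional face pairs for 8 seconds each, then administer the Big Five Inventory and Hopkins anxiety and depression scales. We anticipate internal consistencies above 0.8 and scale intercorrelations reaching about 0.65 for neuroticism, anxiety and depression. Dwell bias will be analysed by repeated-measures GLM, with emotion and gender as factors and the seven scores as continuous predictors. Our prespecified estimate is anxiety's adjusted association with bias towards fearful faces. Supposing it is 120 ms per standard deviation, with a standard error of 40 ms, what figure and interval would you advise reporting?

Correlations of about 0.65 among neuroticism, anxiety and depression raise the question of whether the model can separate their effects. At that level, the other two scores explain roughly half the variance in anxiety. This gives a variance inflation factor of about 2 and a standard error roughly 1.4 times what uncorrelated predictors would give. The remaining personality scores may add a little, but ample independent variation remains. The overlap does not bias the coefficient, and its cost in precision is already included in the 40 ms standard error.

I would therefore report the estimate as it stands: 120 ms per standard deviation, with a 95% confidence interval of about 41 to 199 ms. This uses roughly 94 residual degrees of freedom and a critical t of 1.99, with t = 3.0 and p ≈ 0.003.

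A suitable sentence would be: "Holding gender, depression and the Big Five scores constant, each standard deviation increase in anxiety was associated with 120 ms more dwell bias towards fearful faces (95% CI 41 to 199 ms)."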